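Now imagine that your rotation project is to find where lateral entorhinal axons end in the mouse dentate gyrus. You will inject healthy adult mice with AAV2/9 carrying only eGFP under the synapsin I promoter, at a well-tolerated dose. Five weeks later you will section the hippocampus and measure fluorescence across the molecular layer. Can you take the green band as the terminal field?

You may remember that eGFP can show up in granule cells in this very pathway. That happens when a co-injected tau vector destroys the projection, and it is why claims of spread need a group receiving both vectors. But look at what is in your syringe. It is just a harmless reporter, so these axons stay intact. Whether the explanation is escaped vector or leaked protein, it requires degeneration, and you have none. So yes, use eGFP alone, confirm your injection site as usual, and map that band as the terminal field.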